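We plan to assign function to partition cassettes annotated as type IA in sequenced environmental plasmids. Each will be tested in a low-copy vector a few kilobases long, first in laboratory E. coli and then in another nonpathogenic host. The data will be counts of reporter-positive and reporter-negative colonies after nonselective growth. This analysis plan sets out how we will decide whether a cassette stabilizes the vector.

The vector's size matters here, because type IA ParB can travel several kilobases from parS. Replication and selection genes are thus within silencing range, and poor retention of a direct clone would be uninterpretable.

Constructs will qualify for the main analysis only if they meet two conditions. Single symmetric, high-affinity lac operators must enclose the intact operon and parS, excluding the replicon, marker and reporter. The backbone must also carry lacIq, providing enough LacI to form roadblocks. Operators alone will not qualify, since omitting the extra repressor can reduce retention severalfold and hide activity entirely.

After confirming rapid loss of the empty vector, we will grow triplicate cultures without lac inducers. Retention will equal positive colonies divided by total colonies at generations 0, 20 and 40, with scoring verified by replica plating. A cassette will be called stabilizing if it consistently outperforms the empty lacIq vector.

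The roadblock has little direct support, all from E. coli. Each host will therefore also receive both plasmids without lacIq, and qPCR will track copy number. A benefit confined to lacIq constructs will suggest interference without proving it.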